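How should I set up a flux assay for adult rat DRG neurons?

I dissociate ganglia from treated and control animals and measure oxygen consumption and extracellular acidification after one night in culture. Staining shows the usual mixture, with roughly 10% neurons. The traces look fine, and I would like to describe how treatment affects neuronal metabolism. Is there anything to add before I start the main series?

Add wells from which you have washed away the neurons. People often purify instead, expecting glia to supply much of the acidification, but that risks losing large neurons. Both signals can already be mostly neuronal, probably owing to cell size.

Seed on uncoated plastic and, shortly afterward, wash some wells several times with medium. Neurons detach much more readily than other cells. Work out the timing by staining. The following day, give washed and untouched wells the same injections, then count with NeuN and DAPI to make sure you haven't simply emptied the washed ones.

After background correction, divide the washed rate by the untouched rate. Multiply by the non-neuronal count in untouched wells divided by that in washed wells. This estimates the non-neuronal share. Calculate it for both readouts, basal and stimulated, ideally in both groups. If it is too small to explain your effect, skip purification. Otherwise, enrich or report mixed-culture rates.

The evidence covers only overnight adult rat cultures and is sparse, so quote your own percentages and recheck if your treatment activates glia.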